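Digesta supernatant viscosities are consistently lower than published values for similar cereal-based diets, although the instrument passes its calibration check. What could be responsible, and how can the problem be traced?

The likeliest cause is breakdown of the soluble fibre between collection and measurement. Cereal and microbial enzymes remain active in digesta, and a few cuts in a beta-glucan or arabinoxylan chain reduce viscosity considerably. A calibration check cannot detect this, or a mismatch between your method and the published one.

These are the causes to consider, likeliest first:

1. The samples may be degrading. Collect onto ice, spin cold within about 30 minutes and read straight away. If storage is unavoidable, freeze the supernatant quickly and thaw it only once, but see cause 3.
2. The measurement conditions may differ. Higher temperatures lower viscosity, as do higher shear rates in thicker samples. Match the published settings and centrifugation, and confirm that the values are for supernatant, since whole digesta read far higher. On a Brookfield, keep torque above 10%.
3. Freezing can hide most of the beta-glucan viscosity from barley or oats, probably through aggregation. Read thawed supernatant both unheated and after heating sealed at 80 °C for ten minutes and cooling. Heat controls too, since they also thicken. Report both readings, as heated values may not match fresh ones.
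4. The digesta may be more dilute. Avoid flushing, and match the gut segment and time since feeding. Dry matter content is a useful check.
5. The diet may really be less viscous. Check the premix for xylanase or beta-glucanase, which can remove much of the effect. Cereal lots also vary severalfold, and mash often gives lower values than heat-processed feed.
6. The animals may not be comparable. Pigs generally give much lower values than chicks, and older birds lower values than young ones, so choose references of the same species and age.

Start with the feed specification and the published methods, which cost nothing to check. Then split one fresh, undiluted pool, reading one portion immediately, one after two hours at room temperature and one after your usual routine. A fall on standing indicates degradation, and the gap between the fresh and routine portions shows how much your handling loses. If you freeze samples, add a thawed and heated portion. Recovery points to aggregation, since heat cannot mend cut chains.

If even the fresh portion is low under matched conditions, compare the extract viscosity of your feed with that of its cereal and a known viscous lot. Low values for both feed and cereal suggest your results are real, and you can report them against your own controls.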